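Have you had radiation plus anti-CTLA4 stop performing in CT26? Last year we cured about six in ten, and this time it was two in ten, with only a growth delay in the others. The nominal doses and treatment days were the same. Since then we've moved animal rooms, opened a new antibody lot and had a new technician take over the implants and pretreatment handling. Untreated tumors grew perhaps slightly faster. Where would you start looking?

I'd start with tumor size at irradiation, since slightly faster growth means bigger tumors on the same day, and cures fall steeply with size. Compare both years' starting volumes, bearing in mind that six versus two could be chance with ten mice per group.

Next, watch the technician implant and position mice, because deeper tumors can be undermeasured or partly shielded. Ask whether anything immunosuppressive was given around implantation, since these cures can depend on the T cell response that starts then. Check dosimetry too. The room comes next, through microbiota or stress, and the antibody last, provided the clone and isotype match.

Repeat with an early-passage vial and acclimatized mice, randomizing at last year's volume. Include untreated and radiation-only arms, and run the combination with both lots if possible. Weaker radiation-only control suggests delivery or the tumors themselves. If cures stay low with both lots, compare rooms.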